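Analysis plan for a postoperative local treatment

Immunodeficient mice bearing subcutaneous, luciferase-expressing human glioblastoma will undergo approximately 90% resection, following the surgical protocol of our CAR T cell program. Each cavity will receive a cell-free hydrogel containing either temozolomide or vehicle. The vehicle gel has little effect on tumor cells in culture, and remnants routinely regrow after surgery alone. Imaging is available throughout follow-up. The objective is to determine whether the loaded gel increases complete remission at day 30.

Day 30 remission will be the primary endpoint. This choice would be poor if the controls received local, unexpanded human T cells, which can clear most small remnants without a CAR and leave little room for a treatment effect. Studies of that kind need an early measure of tumor burden. Our gels contain no cells, so that source of control remission is absent and the conventional design applies.

1. Eligibility will be determined by imaging after resection and before gel injection. Residual signal must fall within a range fixed in advance.

2. Eligible mice will be randomized equally between the gels, in blocks by surgery day. Staff who assess outcomes will be blinded.

3. Complete remission will mean that a mouse is alive on day 30, with no palpable mass and no signal above a predefined background threshold. Animals euthanized for progression or toxicity will count as failures.

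4. Sample size will follow n = 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², for 80% power at two-sided 5% significance. We assume a vehicle remission rate, p₁, of 5% and wish to detect a treated rate, p₂, of 50%. This gives 12 per arm. We will enroll 17 per arm to allow for the conservatism of exact testing and occasional losses.

5. The primary comparison will use a two-sided Fisher's exact test. We will report both proportions and their difference, with 95% confidence intervals.

6. Mice lost for unrelated reasons will be listed by arm and counted as failures. A sensitivity analysis will exclude them.

7. Time to recurrence, weekly log bioluminescence, body weight and wound healing will be secondary outcomes.

A significantly higher remission rate with the loaded gel will be read as evidence that the drug improves local control in this model.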